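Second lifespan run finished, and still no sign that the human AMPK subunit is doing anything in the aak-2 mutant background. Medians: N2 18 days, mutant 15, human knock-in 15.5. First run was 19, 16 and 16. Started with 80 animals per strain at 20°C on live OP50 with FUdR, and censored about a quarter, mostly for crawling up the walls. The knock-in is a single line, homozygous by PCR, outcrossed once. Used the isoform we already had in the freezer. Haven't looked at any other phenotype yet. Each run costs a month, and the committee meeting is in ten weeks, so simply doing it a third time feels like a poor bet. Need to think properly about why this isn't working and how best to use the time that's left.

My best bet is that the human subunit is poorly expressed or poorly active, and lifespan is too slow for finding out which. The mutant was three days short both times, so the assay works, though it could miss partial rescue.

I'll check these in order:

- Expression may be low, or the insert faulty. I'll sequence the whole locus, run RT-qPCR and blot for total and phospho-Thr172 AMPK. Low expression would call for codon optimization and introns. I'll also check whether we kept the native 3' UTR, since a correct, transcribed cDNA in that layout can still act like a null, possibly from too little protein.
- The freezer clone may be unsuitable. I need to confirm that it's full length and whether it's PRKAA1 or PRKAA2. Abundant but unphosphorylated protein would suggest poor activation or assembly with worm subunits, making the other paralogue worth trying.
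- One line outcrossed once could carry a background mutation, so I'll outcross twice more and seek an independent line.

Weeks one and two go to those checks and a faster phenotype, such as paraquat sensitivity or L1 starvation survival. Meanwhile, I'll build arrays expressing each human paralogue with the unc-54 3' UTR, with worm aak-2 cDNA as the positive control, to test by week five. If our isoform rescues there, one redesign to try is native promoter, GFP::T2A, cDNA and unc-54 3' UTR, with the selection cassette left downstream, though it may not suit aak-2.

Only a line that rescues earns another lifespan run, starting by week five with 120 animals and a palmitic acid ring to reduce escapes. Otherwise, I'll bring the committee two consistent lifespans, the expression results and a specific redesign.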